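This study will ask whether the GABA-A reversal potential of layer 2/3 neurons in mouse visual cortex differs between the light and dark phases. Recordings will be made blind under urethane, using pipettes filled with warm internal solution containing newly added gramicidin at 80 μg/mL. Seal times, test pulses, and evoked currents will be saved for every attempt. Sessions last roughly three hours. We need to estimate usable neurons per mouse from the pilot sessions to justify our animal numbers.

Yield will be estimated with each attempt limited to 10 minutes after sealing. Neurons whose series resistance settles below 100 MΩ will be recorded, and those remaining above it will be abandoned. Under these conditions, usable patches open within that window, and slower ones reportedly never catch up. Allowing 30–60 minutes would lose 20–50 minutes per failure and inflate our animal request. Mice required will equal target neurons divided by usable neurons per session. Because the limit comes from limited experience, we will follow a few slow patches longer if pilot successes cluster near it.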